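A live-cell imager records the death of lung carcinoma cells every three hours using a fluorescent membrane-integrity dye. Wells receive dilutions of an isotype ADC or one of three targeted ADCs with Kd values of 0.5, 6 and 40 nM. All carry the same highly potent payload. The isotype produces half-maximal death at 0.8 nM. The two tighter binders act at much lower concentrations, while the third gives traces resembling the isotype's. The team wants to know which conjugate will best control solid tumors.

Start with what makes a cell fluoresce. It dies once it receives enough payload, whether through the target or through pinocytosis and free drug. The dye cannot distinguish these routes.

The isotype measures the nonspecific routes alone. Above its half-maximal concentration, C, most cells die regardless of targeting. A candidate can therefore stand out only by delivering appreciable extra payload at or below C.

Targeted delivery depends on bound receptor. Ignoring avidity, equilibrium gives bound/free receptor = C/Kd, so occupancy is C/(C + Kd). At 0.8 nM, the three candidates reach about 62%, 12% and 2%. The last can thus match isotype while being fully functional, however often the wells are imaged.

A tumor adds transport and elimination. Plasma concentrations can far exceed 0.8 nM, allowing a moderate binder to engage. Tight binders tend to be captured around vessels and removed faster through the target, while a fast-dissociating one can travel deeper. The ranking can reverse, and the procedure follows from this.

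1. Since the negative trace is uninformative, admit candidates on conjugate quality, internalization and specific binding after conjugation, titrated well above Kd. Preserve diverse affinities and epitopes if you must trim.
2. Use imaging, with isotype and antigen-negative controls, to characterize payload sensitivity and background death.
3. Since transport matters, compare in xenografts, matching molar dose and drug loading and including the isotype ADC.
4. Since excess dose compensates for poor delivery, descend about threefold until candidates separate. Track tumors for six to seven weeks so that unreached cells have time to regrow.
5. Test the mechanism with human IgG staining at 24–72 hours and at least three weeks of blood levels, as clearance may diverge late.
6. Pick for sustained low-dose control and tolerability.

This argument yields no ideal Kd, and its experimental support is thin. It may fail with sparse antigens, blood cancers or payloads without bystander activity.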